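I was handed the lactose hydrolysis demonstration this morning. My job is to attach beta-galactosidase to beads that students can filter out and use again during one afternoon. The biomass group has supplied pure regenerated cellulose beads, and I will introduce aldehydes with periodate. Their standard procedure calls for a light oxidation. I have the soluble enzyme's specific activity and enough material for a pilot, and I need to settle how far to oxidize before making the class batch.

A carrier from the biomass group makes me stop and ask what the enzyme will touch between its anchors. On lignin, it would meet a hydrophobic surface that takes up protein and can probably unfold it. There I would want plenty of functional groups or a hydrophilic covering from the outset.

These beads, however, are pure regenerated cellulose. Whatever I leave unoxidized is already hydrophilic, so heavier treatment has no hydrophobic surface to hide. It could weaken the beads and tie the enzyme down at too many points. I will keep the light oxidation.

First, I will treat a weighed portion with the standard periodate dose in the dark, then wash it thoroughly so that no oxidant reaches the protein.

Second, I will transfer the enzyme into an amine-free buffer in which it is stable and record the protein and activity offered. I will tumble it with the beads for the usual time, keeping some enzyme solution aside to track any spontaneous loss.

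Third, I will assay the supernatant. Subtracting its activity from the amount offered, and dividing by the amount offered, gives me the immobilization yield.

Fourth, I will reduce the linkages and remaining aldehydes as usual, then rinse until the washes contain no activity. Any protein in those washes has to come off my estimate of the amount bound.

Fifth, I will measure lactose hydrolysis per gram of washed beads. Activity per milligram of bound protein, divided by activity per milligram of soluble protein, tells me the recovery.

Finally, I will rehearse the afternoon by filtering and reusing one portion as often as the students will. If too little enzyme attaches, I can raise the oxidation a little. Otherwise, I will make the class batch exactly as I made the pilot.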